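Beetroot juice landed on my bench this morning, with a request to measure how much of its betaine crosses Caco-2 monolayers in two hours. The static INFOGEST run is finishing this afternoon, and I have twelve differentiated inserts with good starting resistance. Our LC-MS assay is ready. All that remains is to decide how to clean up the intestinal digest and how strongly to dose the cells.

The usual choice is 10 kDa filtration plus MTT, but that filtrate can wreck the barrier at 1:10 while viability looks fine. I would be counting leakage as absorption.

I'll use 3 kDa, which usually keeps monolayers tight at 1:10. Whether 1:5 works depends on the food. Since reports from other labs conflict, I'll test my juice for two hours first. I'll divide final by initial resistance, then divide by the same ratio for medium-only wells. Anything below 0.8, or viability under 80% of control, means diluting more.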